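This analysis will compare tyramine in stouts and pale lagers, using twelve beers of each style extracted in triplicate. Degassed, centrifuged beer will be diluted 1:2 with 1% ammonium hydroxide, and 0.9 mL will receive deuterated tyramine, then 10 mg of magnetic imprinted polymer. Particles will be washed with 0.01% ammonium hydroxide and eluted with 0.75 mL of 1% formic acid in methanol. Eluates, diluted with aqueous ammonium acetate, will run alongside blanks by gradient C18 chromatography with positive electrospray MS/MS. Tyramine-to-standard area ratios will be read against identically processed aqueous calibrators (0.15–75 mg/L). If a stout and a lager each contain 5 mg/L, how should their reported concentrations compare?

Both beers should be reported at about 5 mg/L, agreeing within the precision of the triplicates. Stout contains more roasted-malt material, and some could survive the wash and suppress ionisation as tyramine elutes. To bias the comparison, however, it would have to affect tyramine differently from the deuterated standard. The two are almost chemically identical and leave the column essentially together, so their signals rise or fall in proportion. If a stout halved both peak areas, the ratio would be unchanged, and at more than 30 times the lowest calibrator there would still be ample signal.

Because the standard is added before the polymer, it also corrects for differences in binding, washing and elution. The aqueous calibrators therefore apply to both styles, and their identical processing already accounts for the dilution. Triplicates will be averaged to give one value per beer, and the twelve stouts will be compared with the twelve lagers. A difference between styles will be read as a difference in tyramine content.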